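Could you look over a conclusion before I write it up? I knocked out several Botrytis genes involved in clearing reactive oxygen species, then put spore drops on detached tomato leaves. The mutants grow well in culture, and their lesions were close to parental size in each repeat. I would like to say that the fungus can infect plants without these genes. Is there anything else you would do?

Hold that conclusion, because detached tomato can largely hide such defects. Repeat the comparison with attached bean, Nicotiana benthamiana and Arabidopsis alongside it, all inoculated together. Scale lesions to the parent within each host and run, then fit strain, host and strain × host, accounting for plant and run. Report hosts separately if they interact with strain. Next, divide mutant/parent on burst-impaired Arabidopsis by mutant/parent on normal plants. A confidence interval above one implicates host oxidants. The evidence behind this host choice is thin, so pilot it with your cultivars.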